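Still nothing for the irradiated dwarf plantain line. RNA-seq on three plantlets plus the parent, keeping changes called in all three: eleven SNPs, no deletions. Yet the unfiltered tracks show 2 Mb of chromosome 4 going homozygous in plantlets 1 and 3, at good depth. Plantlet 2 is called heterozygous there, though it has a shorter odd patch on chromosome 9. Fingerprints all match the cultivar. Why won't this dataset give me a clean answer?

Your line is probably chimeric, so requiring changes in all three plantlets can discard even its commonest deletion. Keep that rule for SNP markers only. Plantlets 1 and 3 seem to descend from one irradiated cell lineage and plantlet 2 from another. SNP callers also won't report megabase deletions, which appear instead as lost heterozygosity.

1. Compare each plantlet separately with the parent, plotting allele fractions along the chromosomes. Skewed fractions on chromosome 4 in plantlet 2 would suggest it is still mixed.

2. Sequence DNA from all four at about 10-fold coverage. Losing one of three copies lowers depth by a third, whereas copy-neutral changes leave it level. Check chromosome 9 too.

3. Sanger sequence two sites per region in DNA from the parent and a few dozen plantlets to measure prevalence. Compare roots, stems and leaves in several, since partial loss or tissue differences suggest chimerism.

4. Propagate the original plantlets separately for three cycles and score height. If only 1 and 3 stay dwarf, chromosome 4 is your lead. If all do, revisit the eleven shared SNPs.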